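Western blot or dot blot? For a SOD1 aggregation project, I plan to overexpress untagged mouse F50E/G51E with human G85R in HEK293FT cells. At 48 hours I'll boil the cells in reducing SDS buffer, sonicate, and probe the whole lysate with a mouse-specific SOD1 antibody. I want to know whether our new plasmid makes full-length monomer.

Endogenous SOD1 won't confuse you, since your antibody ignores the human protein. An interface mutant in an aggregation experiment does give me pause, because such proteins can become insoluble independently and be mistaken for recruits. Untagged F50E/G51E, mouse or human, pellets from detergent lysates much like A4V after 48 hours in these cells, even though the human version folds well when purified and its fluorescent fusions look soluble.

To mislead you, however, that behaviour needs a readout that separates soluble from insoluble protein. You are sampling everything together and asking about chain length, which is the same whichever fraction the protein would have entered.

Run the ordinary Western, since a dot blot gives no size. Use a 15% gel with markers and an untransfected lane, and look for the usual SOD1 subunit band.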